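If plasmin cuts a protein, a biochemist expects a plasmin inhibitor to eliminate the fragment. With annexin A2 on cells grown in serum, a fragment persists, because a second protease makes one of nearly identical size.

A microbiologist expects bacteria without a transferrin receptor to starve when that protein is their iron supply. With too little chelator present they thrive, probably on escaped iron taken up another way. Both experiments undervalue the blocked route because a substitute yields the same result.

**Exercise**

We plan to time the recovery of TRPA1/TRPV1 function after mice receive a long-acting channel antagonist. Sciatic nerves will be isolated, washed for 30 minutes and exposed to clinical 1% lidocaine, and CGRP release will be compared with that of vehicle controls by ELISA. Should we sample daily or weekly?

**Solution**

Either schedule treats returning output as proof that the blocked route has reopened, which fails if a substitute is working. A 1% solution is about 37 mM. Already at 30 mM, wild-type release declines and channel-independent release emerges, partly from internal calcium stores, erasing the difference from knockouts. This substitute, like the second protease or the stray iron, could make blocked nerves seem recovered from the outset.

The microbiologist adds more chelator, but we need less lidocaine. Prepare 10 mM in synthetic interstitial fluid at pH 7.4, where loss of either channel cuts release by over 90%. Apply it once for five minutes, confirm suppression at an early time point, and space later samples according to a pilot at 10 mM.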